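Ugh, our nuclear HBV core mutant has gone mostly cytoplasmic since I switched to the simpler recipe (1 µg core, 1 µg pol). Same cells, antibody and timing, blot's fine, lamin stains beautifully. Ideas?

I'd suspect the 1:1 pol. Excess polymerase tends to hold core in the cytoplasm, even with a normal blot. Keep pol below one-fifth of the core plasmid mass (a rough guide), say 250 ng pol plus 1,750 ng core, for wild type too. Good lamin staining argues against a permeabilization problem.

Run the old and new recipes side by side, plus 1 µg core with 0, 60 and 125 ng pol. If less pol restores nuclear staining, that's your answer. Otherwise, try 0.25, 0.5 and 1 µg core without pol, since expression level also shifts localization. Keep total DNA constant with empty vector, include wild type, and compare cells of similar brightness. If the old recipe works, go back to it, and check whether simplifying dropped any filler DNA.

If everything looks cytoplasmic, even without pol, sequence the mutant prep, especially if it's new, then check confluence and try a fresh thaw.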